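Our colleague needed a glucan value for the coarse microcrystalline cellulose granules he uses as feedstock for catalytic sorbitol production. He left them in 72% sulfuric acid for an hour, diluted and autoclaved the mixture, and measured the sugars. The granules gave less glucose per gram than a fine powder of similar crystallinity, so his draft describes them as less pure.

Most people would first repeat the assay unchanged, but incomplete hydrolysis can be reproducible. Agglomerated cellulose may outlast an hour's swell even when equally crystalline powder dissolves.

Before judging purity, he should ball-mill and dry the granules, then compare one-hour and four-hour swells at room temperature. Substantially higher glucose with stable xylose and mannose would show that the shorter treatment failed. That check matters because the longer timing is only a starting point. He should total the polymers against dry mass and disclose the remainder, possibly still several percent.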